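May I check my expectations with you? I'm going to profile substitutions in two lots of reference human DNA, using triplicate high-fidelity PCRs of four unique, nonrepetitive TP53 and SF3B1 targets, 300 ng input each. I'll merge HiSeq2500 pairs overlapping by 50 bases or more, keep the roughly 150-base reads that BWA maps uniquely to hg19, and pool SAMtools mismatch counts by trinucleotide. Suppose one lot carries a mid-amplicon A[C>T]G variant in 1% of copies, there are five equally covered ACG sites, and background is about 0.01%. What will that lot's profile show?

The arithmetic starts with pooling. Your variant occupies one of five equally covered ACG sites, so its 1% becomes 0.2% across that context, on top of the background. Sampling is no constraint, because 300 ng holds roughly 90,000 copies of each target, about 900 of them variant.

One thing that might not cancel is alignment. Variant reads differ from hg19 where normal reads match, so any penalty against mismatches would affect them selectively, even with identical software for both lots. However, BWA would have to lose a large fraction of them to alter the picture. A single central mismatch in a 150-base read from unique sequence is comfortably within its tolerance and is too far from the ends to be clipped. Aligner choice should make very little difference.

The lots could also differ in DNA damage, particularly deamination of methylated CpG, which gives C>T changes that proofreading does not remove. To rival your variant, that would need to reach about twenty times the stated background, which is unlikely in well-kept reference DNA. It would also affect many CpG sites rather than one.

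You should therefore see a single A[C>T]G peak at about 0.21%, roughly twenty times background, in all three PCRs, with the other contexts and the other lot near 0.01%. This assumes you combine it with its reverse complement, C[G>A]T, in the usual way. Splitting the counts by position will show one site near 1% and four at background, identifying the peak as a real variant rather than a context-wide error.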